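Read the plates hastily, and you'll say that every colony from irradiated soil belongs to the bacterium you added. But resistant residents can survive even heavy doses and may multiply once the soil is wet, padding your count. Wiping the slate doesn't guarantee that it's clean, and a detector that accepts all comers won't warn you.

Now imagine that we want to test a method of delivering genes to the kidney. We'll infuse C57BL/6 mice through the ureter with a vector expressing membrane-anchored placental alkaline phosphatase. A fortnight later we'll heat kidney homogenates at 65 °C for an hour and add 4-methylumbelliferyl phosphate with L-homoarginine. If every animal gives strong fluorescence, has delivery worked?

Again we wipe the slate and count whatever appears. The kidney is our soil, heat and inhibitor are our radiation, and the substrate, like the plate, accepts residents and newcomers alike. Enzymes don't multiply, of course, so we needn't watch for regrowth. What survives is already enough: mouse kidney can read high after both treatments without ever seeing a vector. We could end up celebrating a method that delivers nothing.

So treat that fluorescence as probable background. Infuse several mice with vehicle, assay their kidneys side by side with the others, and compare activity per milligram of protein. Save tissue from both groups, and stain sections next to a known positive. You may claim success when the treated kidneys exceed the vehicle kidneys and you can also show reporter staining or mRNA.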